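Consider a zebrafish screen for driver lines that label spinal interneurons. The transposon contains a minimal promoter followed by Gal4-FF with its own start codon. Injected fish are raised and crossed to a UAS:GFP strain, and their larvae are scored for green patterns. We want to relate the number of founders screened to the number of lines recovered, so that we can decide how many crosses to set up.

A line is recovered when an insertion reaches the germ line, lies near an active enhancer, and makes enough functional activator for detection. Let m be the mean number of transmitted insertions sampled per founder, a the fraction expressed, and d the fraction of those that are visible. The expected yield per founder is r = m × a × d, and N founders give N × r lines.

The choice of activator enters through d. When Gal4 lacks a start codon, it is made only as a fusion at a trapped gene's level. Attenuated Gal4-FF can then apparently drive d very low, which makes Gal4-VP16 the default for those vectors. This cassette has its own start codon and produces free Gal4-FF, a form that works well. We can therefore keep the activator and estimate yield normally.

If the first n founders give k useful lines, estimate r as k/n, now counting only interneuron patterns. A target of L lines requires about L × n/k founders in total. The estimate is rough while k is small, so update it as crosses accumulate.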